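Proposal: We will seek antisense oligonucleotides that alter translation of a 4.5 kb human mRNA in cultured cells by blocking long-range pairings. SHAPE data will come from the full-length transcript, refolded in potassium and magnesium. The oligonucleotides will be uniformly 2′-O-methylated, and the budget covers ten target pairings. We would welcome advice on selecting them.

Review: Cleavage by RNase H is the obvious concern, but uniformly 2′-O-methylated oligonucleotides do not recruit it. My concern is that one preliminary measurement could determine what ever gets tested. Criteria modelled on textbook positives tend to shut out the weaker or stranger ones. In computational drug discovery, a probe-count threshold from soluble proteins misses real receptor pockets, probably partly because rival sites absorb the probes.

Here, favouring unreactive strands could cost you useful targets, probably those that pair transiently or with proteins, and make the message seem unresponsive. That is unproven for this RNA, but worth checking.

SHAPE-directed folding reflects the predominant refolded form and can miss functional pairings despite suboptimal sampling. Please run an unrestrained fold as well, with no distance limit in either. As an untested starting split, choose four shared helices, three SHAPE-only and three unrestrained-only, ranked separately. Do not mark down reactive strands or those with local competitors, and confirm hits by compensatory mutation.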